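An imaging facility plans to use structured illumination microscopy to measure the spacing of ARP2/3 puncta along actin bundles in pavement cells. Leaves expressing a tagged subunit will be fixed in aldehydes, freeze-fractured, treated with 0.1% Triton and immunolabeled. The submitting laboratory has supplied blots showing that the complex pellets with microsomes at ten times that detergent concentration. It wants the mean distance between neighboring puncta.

The detergent test was done on microsomes, which says little about retention in aldehyde-fixed cells. There, ARP2/3 can still be extracted.

Suppose a bundle carries n puncta per micrometer and a fraction f remains detectable. The measured spacing is approximately d = 1/(fn), so losing half would double it. Better resolution cannot recover missing protein, and f must be protected at the bench.

Accordingly, crosslink with freshly diluted 400 µM MBS for 20 minutes before introducing aldehydes. Continue for an hour with 200 µM MBS plus 2% fresh formaldehyde and 0.5% glutaraldehyde. Run both incubations at room temperature in 100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton, pH 6.9, omitting Tris, glycine and thiols. After washing and fracturing, the planned 0.1% Triton can stay. Exchanging it for saponin has no demonstrated effect on f.

The value of f is unknown, and the benefit of MBS is documented only qualitatively. Compare preparations with and without it against untagged leaves under identical acquisition settings, measuring only actin-labeled cells.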